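Seeing methane production unchanged by BES, an inhibitor of methanogenic microbes, a hasty reader would declare those microbes idle. In oxygenated lake water, however, BES can also stimulate production, possibly through photosynthetic bacteria, and this could conceal real inhibition. The microbes' activity has to be measured separately.

An inhibitor reports only the sum of its effects, however many processes it touches.

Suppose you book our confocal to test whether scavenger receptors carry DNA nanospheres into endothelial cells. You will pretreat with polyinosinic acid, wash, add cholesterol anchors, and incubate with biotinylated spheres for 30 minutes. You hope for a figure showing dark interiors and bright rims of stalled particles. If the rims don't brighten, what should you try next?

That picture assumes that a treatment changes one process and spares its neighbour. When both respond, the net result misrepresents the target. Here entry stands where the methanogens did, and attachment is the neighbour. Unlike the extra methane, lost attachment would reinforce the inhibition, so dark interiors could overstate the block. Nor must spheres missing inside appear outside, since binding from the medium leaves no fixed total.

We advise against adding more drug to chase rims. In this system, endocytosis inhibitor pretreatment lowers surface binding along with uptake, even with synthetic anchors, through a mechanism not yet identified. Expect both to dim, and quantify them instead. Saturate external spheres on fixed cells with one streptavidin colour, permeabilise, and label the rest with another. Subtract background and normalise each channel to its own vehicle control. Similar declines could reflect attachment alone. If the interior declines much further, entry is probably impaired, but run a 4 °C binding assay and a second anchor chemistry before crediting the receptors.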